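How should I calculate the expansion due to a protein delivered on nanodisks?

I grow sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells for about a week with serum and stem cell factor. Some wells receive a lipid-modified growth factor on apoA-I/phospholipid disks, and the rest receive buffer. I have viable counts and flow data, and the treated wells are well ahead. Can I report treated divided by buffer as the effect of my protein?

Counts from disk-treated wells contain the response to the particle as well as to its cargo. In serum and stem cell factor, apoA-I/phospholipid disks carrying nothing can raise both total cells and absolute LSK numbers above buffer. Your ratio describes the whole preparation and probably overcredits the protein.

You may have read that HDL restrains progenitors. That comes largely from mutant or fat-fed mice and LDL-stimulated cultures, where HDL may be undoing cholesterol-driven proliferation. It does not predict what disks alone do to normal sorted cells.

Repeat the experiment this way:

1. Run buffer, empty disks and loaded disks together. Match the disks for lipid composition, lipid and apoA-I dose, and feeding schedule. Use the totals in the loaded preparation, which may itself contain empty particles.
2. Equalize residual detergent, and titrate empty disks over the entire culture period.
3. Multiply each viable count by the LSK fraction of viable cells. Report this number alongside total cells, since a flat percentage can conceal expansion.
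4. For both counts, calculate empty/buffer as the carrier effect and loaded/empty as the added protein effect. Do this within each independent experiment, and use paired comparisons across experiments.
5. Assess signaling separately. Empty disks can expand cells without detectable β-catenin stabilization, so a negative blot cannot replace counting.
6. If you track labeled disks, report signal per cell in each gate and include an early sample, because division dilutes label and changes the population.

The evidence for this carrier effect is limited, and its mechanism is unknown. Other doses, serum-free medium or richer cytokine mixtures could change its direction, so rely on your own empty-disk wells for its size. Finally, LSK is a surface phenotype, and claiming more functional stem cells requires transplantation.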